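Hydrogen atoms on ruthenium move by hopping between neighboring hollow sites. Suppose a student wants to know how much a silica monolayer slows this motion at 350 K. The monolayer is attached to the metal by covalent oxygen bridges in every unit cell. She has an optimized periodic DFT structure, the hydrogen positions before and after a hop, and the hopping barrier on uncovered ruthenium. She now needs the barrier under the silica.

Computed barriers come from following a path between two relaxed structures, so they depend on where the overlying film sits. When a weakly bound film has an unknown lateral position, the path needs calculating twice, with sliding allowed and forbidden. Here, covalent bridges establish that position, so one calculation is appropriate. Relax the hydrogen, silica and upper metal layers at both endpoints, and connect them with a nudged elastic band. Subtract the initial energy from the saddle energy, then compare with the uncovered barrier at the same coverage.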